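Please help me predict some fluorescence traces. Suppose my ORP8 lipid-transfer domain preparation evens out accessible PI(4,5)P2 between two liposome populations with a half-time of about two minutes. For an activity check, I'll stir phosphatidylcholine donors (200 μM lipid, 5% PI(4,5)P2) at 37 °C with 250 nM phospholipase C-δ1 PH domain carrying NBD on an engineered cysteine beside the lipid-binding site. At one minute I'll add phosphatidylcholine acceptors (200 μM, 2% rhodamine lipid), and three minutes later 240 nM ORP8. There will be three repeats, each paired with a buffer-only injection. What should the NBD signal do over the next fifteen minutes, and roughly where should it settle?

The NBD signal should start high, change little when acceptors are added, and then fall after ORP8 with a half-time of roughly two minutes, levelling off within about ten minutes. It should settle about halfway between its starting level and the level expected with all the sensor on rhodamine liposomes. Buffer injections should stay nearly flat.

The sensor initially sits on the donors, where NBD is bright. About 5 μM PI(4,5)P2 is accessible in their outer leaflets, and equilibration leaves roughly 2.5 μM on each population. The sensor follows, so about half becomes quenched by rhodamine. Because quenching is incomplete and some sensor is free, the total drop will be somewhat less than 50%.

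Could the label beside the binding site spoil recognition? It would have to largely abolish binding or redirect it to another lipid. There is no PI(4)P here, this domain binds phosphatidylcholine poorly, and PI(4,5)P2 is in twentyfold excess over sensor. A modest affinity change would affect the amplitude while leaving the time course much the same.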